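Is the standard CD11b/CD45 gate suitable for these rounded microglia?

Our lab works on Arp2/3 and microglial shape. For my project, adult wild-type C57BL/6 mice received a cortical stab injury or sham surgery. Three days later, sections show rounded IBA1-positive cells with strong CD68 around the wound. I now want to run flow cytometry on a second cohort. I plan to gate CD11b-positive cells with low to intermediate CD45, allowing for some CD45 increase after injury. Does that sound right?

Yes, that is a sensible plan. A CD11b gate can become unreliable when microglia have lacked Arp2/3 since development. Those cells can look reactive yet stay CD45-low, with a subset losing much of its CD11b. Your mice are wild type, so their microglia developed with the complex intact. They are responding to an adult injury, a setting in which CD45 often rises.

Gate live, single CD45-positive cells and exclude CD3, CD19, Ly6C and Ly6G. Then take the CD11b-positive population with low to intermediate CD45, using fluorescence-minus-one controls to locate background. Let the sham samples show you where unperturbed microglia sit, and leave enough room above them for an upward shift. Report cell numbers and median CD45 and CD11b intensities for each mouse, keeping tissue preparation and instrument settings the same between groups.

The ordinary caution for wounds still applies. Incoming monocytes can lose Ly6C as they mature and overlap with reactive microglia, so report CD45-high cells separately. Any firm claim about their origin would need fate mapping.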